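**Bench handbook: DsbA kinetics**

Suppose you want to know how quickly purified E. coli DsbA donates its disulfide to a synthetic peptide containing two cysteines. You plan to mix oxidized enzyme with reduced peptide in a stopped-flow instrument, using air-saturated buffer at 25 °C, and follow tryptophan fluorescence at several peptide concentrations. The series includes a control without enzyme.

1. Identify what the signal represents. In aerated cultures, some substrates accumulate substantially oxidized even without DsbA, so comparing strains understates their dependence and calls for an oxygen-limited pair. Here you measure transfer as it happens, with no protein accumulating in growing cells.
2. Use freshly reduced peptide, because only that form can accept the disulfide.
3. Record the enzyme-free control in the same buffer, to reveal any background signal change.
4. Fit the traces and plot observed rate against peptide concentration to obtain the kinetic constants. Run the series in air-saturated buffer as planned.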